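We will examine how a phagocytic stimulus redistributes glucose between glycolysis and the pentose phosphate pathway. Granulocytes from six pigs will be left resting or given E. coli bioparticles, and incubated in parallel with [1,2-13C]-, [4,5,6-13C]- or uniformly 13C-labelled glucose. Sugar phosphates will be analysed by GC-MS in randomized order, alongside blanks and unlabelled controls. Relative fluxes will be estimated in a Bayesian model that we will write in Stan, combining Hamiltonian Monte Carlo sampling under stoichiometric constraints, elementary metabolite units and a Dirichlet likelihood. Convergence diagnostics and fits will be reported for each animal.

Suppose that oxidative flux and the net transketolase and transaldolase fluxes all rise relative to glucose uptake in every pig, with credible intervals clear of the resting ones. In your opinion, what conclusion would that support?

The tracers suit the question. The [1,2-13C]glucose reports loss of carbon 1 through the oxidative branch, while the other two help constrain carbon exchange and unlabelled input. Measuring sugar phosphates directly keeps the evidence close to the reactions of interest.

One concern is the denominator. Stimulated granulocytes can mobilise glycogen, so flux relative to glucose uptake could rise simply because more hexose phosphate comes from stores. If the unlabelled share rose from a tenth to a third, for example, normalised fluxes would rise about 1.35-fold with no change in partitioning. However, the uniformly labelled tracer reveals that dilution, allowing it to be represented in the model, and a respiratory burst typically raises oxidative flux severalfold. Glycogen is therefore more likely to affect the size of the shift than to explain it.

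A second concern is that the three increases are not independent. At steady state, pentose phosphate that is not withdrawn for biosynthesis must leave through transketolase and transaldolase, so the stoichiometric constraints tie their net fluxes to the oxidative flux. Their agreement describes one coordinated change. The constraint is reasonable here, because these non-dividing cells need little ribose and their sugar phosphate pools are small and turn over quickly.

The result would support the conclusion that phagocytic stimulation shifts glucose metabolism towards the oxidative pentose phosphate pathway, with greater net return of pentose carbon to fructose 6-phosphate and glyceraldehyde 3-phosphate, taking that direction as positive. This fits increased NADPH supply for the respiratory burst, although NADPH use is not itself measured. It would not show that absolute glycolytic flux falls or that the non-oxidative enzymes are separately activated. A further claim of cyclic operation would rest on the estimated net phosphoglucose isomerase flux running back towards glucose 6-phosphate.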